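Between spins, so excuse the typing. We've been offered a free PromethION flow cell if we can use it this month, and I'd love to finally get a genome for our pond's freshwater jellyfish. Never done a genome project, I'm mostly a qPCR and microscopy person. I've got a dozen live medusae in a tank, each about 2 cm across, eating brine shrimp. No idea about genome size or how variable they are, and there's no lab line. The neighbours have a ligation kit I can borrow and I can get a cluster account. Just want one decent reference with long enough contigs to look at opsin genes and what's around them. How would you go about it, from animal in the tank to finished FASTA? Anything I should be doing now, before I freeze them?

I'd sequence one medusa on that flow cell, which should be plenty. Before freezing, starve them for two to three days in clean, filtered pond water, changed daily, or you'll sequence brine shrimp too. Photograph, rinse, drain well and flash-freeze individually, then store at -80°C. Save two in RNAlater for annotation, including the tentacle-bearing margin, and keep a few alive for fresh extractions.

- Practise extracting on a spare this week, because getting enough DNA from something so watery is the main risk. Use Monarch HMW or Nanobind, with wide-bore tips and no vortexing. If mucus carries over, try CTAB with chloroform.

- Aim for 2 to 3 µg by Qubit, mostly above 30 kb, with 260/280 near 1.8 and 260/230 around 2. Pool only if necessary. Yours is probably Craspedacusta, whose pond populations are often clonal, but different clones would complicate assembly.

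- Check that the kit is LSK114 for an R10.4.1 cell, and that the neighbours have the NEB repair, end-prep and ligase reagents. Start with 1 to 2 µg and use Long Fragment Buffer.

- Run for 72 hours, keeping library back to wash and reload when pores decline. Use Dorado super-accuracy basecalling and keep the POD5 files. Even 40 Gb gives 40x on a 1 Gb genome.

- Estimate size and heterozygosity with meryl and GenomeScope, then assemble the FASTQ reads with a recent hifiasm using --ont. Flye with --nano-hq is the fallback. Request about 32 cores and 256 GB RAM.

- Convert the primary contig GFA to FASTA, remove bacteria and shrimp with BlobToolKit, and run BUSCO. Use purge_dups if the assembly is oversized with many duplicates. Around 90% completeness and a megabase N50 would serve you well.

Finally, locate opsins with miniprot using Hydra and Clytia proteins, and inspect the reads in IGV. Two near-identical copies at half depth are probably alleles, so check before counting them as separate genes.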